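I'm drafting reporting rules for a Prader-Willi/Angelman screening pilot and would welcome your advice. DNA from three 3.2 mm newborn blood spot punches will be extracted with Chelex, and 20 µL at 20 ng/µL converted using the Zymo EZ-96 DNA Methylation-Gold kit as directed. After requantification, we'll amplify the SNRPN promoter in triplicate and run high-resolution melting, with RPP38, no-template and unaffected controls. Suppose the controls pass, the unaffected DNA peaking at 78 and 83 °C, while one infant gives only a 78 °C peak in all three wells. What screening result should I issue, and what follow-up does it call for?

Start by assigning the peaks. The SNRPN promoter is normally methylated on the maternal chromosome and unmethylated on the paternal one. Bisulfite conversion and PCR turn unmethylated cytosines into thymines, so the paternal product is poorer in GC and melts at 78 °C, while the maternal product keeps its CpG cytosines and melts at 83 °C. This infant therefore lacks the methylated, maternal pattern, which points to Angelman syndrome. Prader-Willi syndrome would leave only the 83 °C peak.

Could the maternal allele have dropped out by chance from a blood spot extract? That would require very few amplifiable templates. You are converting 400 ng, roughly 60,000 copies of each allele, so even heavy conversion losses leave plenty, and all three wells agree. The unaffected control also shows that the run amplifies both forms. Chance dropout is not a reason to withhold the result.

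The melt cannot distinguish a maternal 15q11-q13 deletion from paternal uniparental disomy or an imprinting defect. That distinction matters for counselling, because recurrence risk is usually low but can reach 50% with an inherited imprinting centre deletion.

Issue the result as "Screen positive for Angelman syndrome: methylated (maternal) SNRPN allele not detected; diagnostic confirmation required." Refer promptly to clinical genetics and obtain fresh EDTA blood for methylation-specific MLPA, which checks both methylation and copy number. If the abnormal methylation is confirmed without a deletion, use microsatellite or SNP analysis of the infant and parents to separate paternal disomy from an imprinting defect. On confirmation, arrange genetic counselling, paediatric neurology review and early developmental support.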